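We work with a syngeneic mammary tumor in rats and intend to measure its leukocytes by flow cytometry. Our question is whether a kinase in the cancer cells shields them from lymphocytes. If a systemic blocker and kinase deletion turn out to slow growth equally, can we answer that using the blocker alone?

Equal slowing is insufficient. In mouse Lewis lung carcinoma, Ago2 deletion increases leukocytes and requires adaptive immunity, while acriflavine slows growth just as much, decreases leukocytes and works without it. Laboratories report differing results, and your rats need their own test. Start with same-day CD45+ counts per milligram from vehicle, blocker and deletion tumors, about five days into dosing and 17 days after implantation. Compare each intervention's growth effect in immunocompetent and Rag2-deficient rats. Unless the blocker matches both the leukocyte shift and the immune requirement, answer your question with the deletion.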